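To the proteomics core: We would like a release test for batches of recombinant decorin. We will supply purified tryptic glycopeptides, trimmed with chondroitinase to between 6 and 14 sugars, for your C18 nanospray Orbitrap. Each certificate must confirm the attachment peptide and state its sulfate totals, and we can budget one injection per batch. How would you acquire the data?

Thanks for the details. Interference from host proteins should be minor, since your material is purified.

The harder matter is that one analysis must both weigh a delicate molecule and break it. A group that falls off during deliberate breakage is easily assumed to fall off throughout, although it may survive the milder stages, probably because they supply much less energy.

For decorin, the mild stage is the spray and the harsh one is HCD. Treating them alike would push us into negative mode, which sequences peptides poorly, or polarity switching, which takes time from weak precursors. Counting from fragments would make good batches look undersulfated.

With gentle positive nanospray, source loss appears limited, so we propose a single positive run. We will use 0.2% formic acid and about 1.8 kV, collect MS1 at 120,000 resolution, and identify the peptide by HCD at 30% and 40%. Sulfate totals will come from the intact precursor, matched within 10 ppm. Because the supporting evidence comes from one setup, we will also overlay chromatograms 79.9568 Da apart. If substantial lighter peaks exactly track heavier ones, we will soften the source and certify existing counts only as minimums.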